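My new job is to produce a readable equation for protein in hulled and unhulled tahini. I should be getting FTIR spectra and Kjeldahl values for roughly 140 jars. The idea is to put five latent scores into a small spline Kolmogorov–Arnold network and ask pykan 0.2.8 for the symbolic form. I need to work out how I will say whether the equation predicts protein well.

My instinct is to seed it and run once, but that only pins down the network's score. With tahini spectra, the very same run can convert beautifully or produce rubbish, and I might never recover a good equation.

So my loop must save each one immediately. I'll use ten seeds, with about six repeats at three, including whichever I report. Every equation gets a validation R² against Kjeldahl protein, and another with the network's predictions as the target, which is its fidelity. I'll choose on those two numbers, and only then unseal the test jars.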